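A botanist delivering a reporter gene to cotton seedlings would naturally regard the carrier, Agrobacterium, as a mere courier. Yet the plant answers the bacteria by switching on wound genes, so a promoter's apparently normal activity may partly reflect the delivery.

A microbiologist likewise thinks little of diluting yeast in saline before counting colonies. But mutants lacking the protective sugar trehalose die in it, probably from osmotic shock, and the count understates how many were alive. In both cases, preparation changes the property being measured.

Exercise.

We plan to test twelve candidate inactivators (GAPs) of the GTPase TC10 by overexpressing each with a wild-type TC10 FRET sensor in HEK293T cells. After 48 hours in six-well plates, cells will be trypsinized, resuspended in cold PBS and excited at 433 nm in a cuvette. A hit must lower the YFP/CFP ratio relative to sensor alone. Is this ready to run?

Solution. Living cells are disturbed just before their ordinary state is assessed, and they can react within minutes. Trypsinization corresponds to the inoculation or dilution, and TC10 activity to the transcription or survival. The direction has to be learned for this sensor: it is nearly fully active in attached cells and drops to baseline after trypsinization. Real GAPs would have little left to lower, and would be discarded.

The plan therefore needs changing. Handling controls identically won't recover the signal, and chilling cannot be trusted to. Grow cells on coated plates, fix them in place with 1% formaldehyde for 15 minutes, wash, and read from below, checking against live attached cells. Require sensor alone to read near an active mutant, and p50RhoGAP to lower it. Save suspensions for screening activators (GEFs), which need a low start.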